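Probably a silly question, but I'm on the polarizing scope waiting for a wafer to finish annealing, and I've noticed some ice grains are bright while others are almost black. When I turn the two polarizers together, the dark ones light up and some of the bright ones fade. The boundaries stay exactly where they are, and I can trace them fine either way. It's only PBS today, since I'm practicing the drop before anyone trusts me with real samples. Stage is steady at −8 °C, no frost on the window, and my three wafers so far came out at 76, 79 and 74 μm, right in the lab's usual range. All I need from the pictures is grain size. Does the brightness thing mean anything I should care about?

No, that's normal and doesn't affect grain size. Ice is birefringent, and each grain's brightness depends on how its crystal axis sits relative to the polarizers, so turning them changes which grains look dark. Your three wafers agree well, so carry on. Just count the dark grains along with the bright ones, and if two neighbors ever blend together, a small turn will usually reveal the boundary.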